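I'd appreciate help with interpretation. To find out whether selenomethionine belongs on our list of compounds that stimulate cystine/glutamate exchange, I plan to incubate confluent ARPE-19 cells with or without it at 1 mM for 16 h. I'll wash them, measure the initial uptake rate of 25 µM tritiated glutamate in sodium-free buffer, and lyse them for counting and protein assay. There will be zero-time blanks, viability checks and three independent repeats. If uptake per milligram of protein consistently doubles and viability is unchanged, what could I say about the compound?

The interpretation depends on what carries glutamate into the cells under your conditions. Removing sodium largely silences the excitatory amino acid transporters, which are the other major route. The cystine/glutamate exchanger needs no sodium and readily carries external glutamate inward, which is why this is a standard assay for it.

Could another sodium-independent route account for the doubling? At 25 µM, passive entry of a charged amino acid is slight, and neutral amino acid carriers such as system L handle glutamate poorly at physiological pH. Your zero-time blanks account for surface binding and trapped buffer. If a minor route supplied, say, a tenth of basal uptake, it would have to rise about elevenfold to double the total, and there is no reason to expect that. An unchanged background would instead make you slightly underestimate the exchanger's response. Wells with excess cystine or sulfasalazine would document the assignment for publication, but are unlikely to change your decision.

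Washing before the assay makes direct effects of extracellular selenomethionine unlikely, while protein normalization and unchanged viability deal with cell number and injury.

So a consistent doubling would put selenomethionine on your list. You could say that pretreatment at 1 mM for 16 h stimulates cystine/glutamate exchange about twofold in ARPE-19 cells, measured as sodium-independent glutamate uptake.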